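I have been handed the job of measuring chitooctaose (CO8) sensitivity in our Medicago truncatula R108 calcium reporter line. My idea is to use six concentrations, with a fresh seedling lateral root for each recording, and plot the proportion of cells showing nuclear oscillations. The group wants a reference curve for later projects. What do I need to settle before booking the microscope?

I should make two curves, one with 1 mM acetazolamide and one with 0.1% DMSO, at equal solvent levels. The drug goes on 30 minutes early and stays in with the CO8. Otherwise my roots will strip out about half the dose within 10 minutes, and my concentration labels describe only time zero. Treatment slows that decline and gives a quicker, more sensitive calcium response. I can't rule out a direct effect on the root, so the treated curve cannot stand alone. I'll book enough time for both and hand them over together.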